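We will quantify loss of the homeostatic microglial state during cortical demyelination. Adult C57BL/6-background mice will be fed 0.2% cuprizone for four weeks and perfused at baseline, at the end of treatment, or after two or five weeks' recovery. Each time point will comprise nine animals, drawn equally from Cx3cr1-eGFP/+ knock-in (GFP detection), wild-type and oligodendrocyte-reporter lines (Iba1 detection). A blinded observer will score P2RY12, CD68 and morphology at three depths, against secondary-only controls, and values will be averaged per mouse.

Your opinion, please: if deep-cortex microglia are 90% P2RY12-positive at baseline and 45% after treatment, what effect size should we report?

The main design question is whether the three mouse lines can be pooled. The Cx3cr1-eGFP knock-in removes one functional copy of a receptor involved in microglial signalling, and those animals also have their cells identified by GFP instead of Iba1. Either difference could shift the P2RY12-positive fraction somewhat.

However, every time point contains three animals from each line, so a constant offset between lines cancels from the comparison. To distort the pooled effect, the heterozygotes would have to respond very differently to cuprizone. They retain a working allele and make up only a third of each group, so even a response differing by ten percentage points would move the pooled estimate by only about three. That is small beside the change described. Both GFP and Iba1 also remain detectable in activated microglia, so cells that lose P2RY12 stay in the denominator.

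Blinded scoring and secondary-only controls support the measurement, and averaging per mouse gives the correct unit of replication. The confidence interval should come from those per-mouse values, with nine animals per time point and line included as a blocking factor. A standardised effect size would require the between-mouse standard deviation, but the absolute difference is more informative here.

Report a fall of 45 percentage points in the P2RY12-positive fraction of deep-cortex microglia, from 90% to 45%, equivalent to a 50% relative reduction, with its 95% confidence interval.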